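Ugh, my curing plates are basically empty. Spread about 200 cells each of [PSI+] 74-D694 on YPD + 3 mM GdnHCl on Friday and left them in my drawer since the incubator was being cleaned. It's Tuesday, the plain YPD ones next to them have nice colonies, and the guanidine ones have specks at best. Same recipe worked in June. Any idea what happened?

My bet is the drawer. Room temperature slows growth anyway, and guanidine can be considerably more inhibitory in the cool, so a dose that is comfortable at 30°C may leave only specks while plain YPD looks fine. Assuming June's plates were in the incubator, that's your obvious difference.

Bag the plates, move them to 30°C and give them two or three days. Specks suggest that the cells have been dividing, so they may well recover. Today, also spread fresh cells on two plates from the same batch, and put one at 30°C and one in the drawer. Good growth only in the incubator confirms it and gives you a backup.

If both stall, suspect too much guanidine in this batch. Remake the stock and add it to agar cooled to about 55°C, mixing well. For 3 mM you need 3 mL of 1 M stock per liter, or just 0.5 mL of 6 M. Replace the plates too if they look thin or shrunken, as drying concentrates the drug.

Let colonies reach a decent size before picking, because curing depends on cell division. Then restreak several on drug-free YPD or quarter-strength YPD and keep uniformly red ones. Check that they grow on glycerol, since guanidine induces petites, which also throw off the color.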